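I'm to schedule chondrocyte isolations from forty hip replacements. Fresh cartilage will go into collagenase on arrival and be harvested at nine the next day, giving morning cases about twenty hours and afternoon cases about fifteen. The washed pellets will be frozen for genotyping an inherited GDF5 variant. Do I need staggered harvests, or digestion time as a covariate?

Live cells will spend unequal periods in strange surroundings, and cells remodel themselves under such treatment. Chondrocytes certainly do, raising stress proteins and losing some regulators. For a picture of their proteins in the joint, even matched timing wouldn't suffice. I'd fix the cartilage before digestion, in 0.1% paraformaldehyde for 2 hours at 4°C.

To mislead me, though, the response must reach the thing I measure. These cells may express very different genes by morning, but they will carry the alleles that the donor was born with. A heterozygote at fifteen hours is a heterozygote at twenty. I'll digest the tissue unfixed, harvest everything at nine, and leave digestion time out of the analysis.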